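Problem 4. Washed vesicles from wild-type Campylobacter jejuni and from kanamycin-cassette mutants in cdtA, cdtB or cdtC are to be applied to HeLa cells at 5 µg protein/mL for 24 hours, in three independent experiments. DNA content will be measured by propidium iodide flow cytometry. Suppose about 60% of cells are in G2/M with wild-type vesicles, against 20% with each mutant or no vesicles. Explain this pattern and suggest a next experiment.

Propidium iodide reports DNA content per particle once RNA is removed, so the G2/M peak includes G2 cells, mitotic cells, binucleate cells and pairs of G1 cells stuck together. Doublets would have to account for an extra 40% of events, with wild-type vesicles alone, to produce this result. That is implausible with ordinary pulse-width gating. If the vesicles carried no active toxin, all groups should resemble the untreated 20%, or share any nonspecific response to lipooligosaccharide and other cargo.

The mutations might also alter vesicle number, size or shape, so that the mutants simply deliver less material. However, dosing by protein largely compensates for yield, and a modest change in size or uptake would be expected to weaken the response without abolishing it. All three mutants would need a severe delivery defect, which is unlikely from disrupting toxin genes or carrying a kanamycin cassette. A more credible limitation is polarity: the genes form an operon, so an insertion in cdtA or cdtB could reduce downstream expression. That would affect the assignment to individual subunits, but the effect would still depend on the toxin.

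The pattern therefore indicates that wild-type vesicles deliver active cytolethal distending toxin. CdtA and CdtC mediate binding and entry, while the DNase-like CdtB damages DNA, activating a checkpoint that keeps CDK1 inhibited and holds cells in G2. Loss of activity in each mutant fits the requirement for all three subunits.

A useful next experiment is to complement each mutant, confirm the three subunits in its vesicles by immunoblot, and repeat the assay with staining for γH2AX and phospho-histone H3. Wild-type and complemented vesicles should give about 60% G2/M cells, raised γH2AX and few mitotic cells, demonstrating G2 arrest associated with DNA damage, while the uncomplemented mutants should remain at baseline.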